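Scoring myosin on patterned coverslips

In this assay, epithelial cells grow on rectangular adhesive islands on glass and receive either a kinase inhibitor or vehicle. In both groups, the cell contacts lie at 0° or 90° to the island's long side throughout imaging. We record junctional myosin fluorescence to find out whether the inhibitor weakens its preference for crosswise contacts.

The contact angles are identical across treatments. Axis-based scores mislead when deformation rotates bright junctions more in one group, which has not happened here.

1. Subtract background, because it compresses ratios.
2. Divide crosswise by lengthwise mean intensity as usual, since with fixed angles this reflects myosin distribution.
3. Compare independent cultures with confidence intervals, because neighbouring cells are not independent.
4. If you move to stretchable supports, recheck angles and test density during stretch, because evidence for recruitment by pulling is mixed.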